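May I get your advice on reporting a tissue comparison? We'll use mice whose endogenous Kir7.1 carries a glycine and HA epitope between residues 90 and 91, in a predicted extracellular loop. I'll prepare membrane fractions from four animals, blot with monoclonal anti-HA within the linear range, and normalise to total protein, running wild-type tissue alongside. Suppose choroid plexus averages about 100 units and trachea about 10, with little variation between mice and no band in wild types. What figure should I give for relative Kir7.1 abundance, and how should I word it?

The blot responds to HA epitopes, and each tagged Kir7.1 subunit carries one. Cross-reacting proteins or endogenous immunoglobulin could add signal, particularly in the weaker tracheal sample, but they would also appear in wild-type tissue. The blank wild-type lanes exclude that explanation.

Tissue-specific masking of the loop, for example by nearby glycosylation, would have to hide most tracheal epitopes to produce this difference. That is unlikely for a linear epitope on denatured protein. Glycosylation may shift mobility, so all specific bands should be included.

Tissue composition matters to the wording. Choroid plexus is rich in epithelium, whereas trachea includes considerable muscle and connective tissue. The ratio therefore describes the sampled membranes and does not give abundance per expressing cell or at the cell surface.

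The figure to report is about tenfold. Suitable wording is: "In knock-in mice, HA-tagged Kir7.1 was approximately tenfold more abundant in choroid plexus than in tracheal membrane fractions, normalised to total protein (anti-HA immunoblot, n = 4 mice). No band was detected in wild-type controls." Add the spread of the four within-animal ratios.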